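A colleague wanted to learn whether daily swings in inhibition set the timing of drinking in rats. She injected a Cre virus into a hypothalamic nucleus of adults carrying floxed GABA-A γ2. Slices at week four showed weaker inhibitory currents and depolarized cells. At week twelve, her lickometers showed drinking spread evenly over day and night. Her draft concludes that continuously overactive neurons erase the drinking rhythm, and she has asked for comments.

Flat rhythms arise when neurons stop responding, but also when they die. Adult γ2 deletion can resemble clean disinhibition at week four yet kill cells by weeks eight to twelve. That evidence comes from one mouse nucleus, so she should check hers, staining for cleaved caspase-3 and counting neurons independently of the viral reporter at four, eight and twelve weeks. Cell loss would undermine her conclusion. To test rhythmic inhibition, she should replace γ2 in adults with a constantly expressed copy, confirming steady, near-normal levels and survival through the endpoint.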